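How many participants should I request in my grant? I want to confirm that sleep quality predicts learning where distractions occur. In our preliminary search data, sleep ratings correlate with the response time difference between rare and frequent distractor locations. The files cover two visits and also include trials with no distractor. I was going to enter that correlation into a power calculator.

Recalculate your effect size controlling for capture, which is rare-location minus no-distractor time. Sleep could relate only to distractibility and still produce your correlation, because stronger capture allows larger location differences. Use separate rare-location trials for each score, regress sleep and the location difference on capture, and correlate what remains.

Next, plot visit one against visit two and repeat the retest and adjusted correlations without bivariate outliers, who can create most of the apparent stability. Budget for the more cautious estimate. If reliability collapses, request funds to improve the measurement first.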